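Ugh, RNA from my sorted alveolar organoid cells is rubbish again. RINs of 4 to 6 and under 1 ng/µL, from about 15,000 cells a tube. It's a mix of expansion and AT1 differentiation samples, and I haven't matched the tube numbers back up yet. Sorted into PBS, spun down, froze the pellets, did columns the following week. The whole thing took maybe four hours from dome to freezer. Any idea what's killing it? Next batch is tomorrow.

My best bet is that the cells are dying and leaking between sorting and lysis. Sorted cells do badly in plain PBS, a 15,000-cell pellet is easily lost, and RNases get to work as an unprotected pellet thaws. Tomorrow, sort straight into lysis buffer. Use 750 µL of TRIzol LS, bring the sample volume to 250 µL with RNase-free water, mix immediately and freeze on dry ice before storing at -80°C. Alternatively, use RLT Plus with 1% beta-mercaptoethanol. Your cells will bring roughly 50 µL of sheath through a 100 µm nozzle, so use about 500 µL and scale the ethanol accordingly. Extract on a micro column with DNA removal and elute in 12 to 14 µL.

The next suspect is damage before sorting. Keep digestion to the minimum that gives single cells, add 10 µM Y-27632, keep everything cold afterwards in buffer with 1% BSA, and gate out dead cells with DAPI. Stagger the preparations so that tubes aren't queuing, aiming for about two hours from dome to lysis.

The measurement may also be contributing. RINs are unreliable near the assay's lower limit, so use a Bioanalyzer Pico chip or equivalent and look at the ribosomal peaks themselves. NanoDrop is no use at this concentration.

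To locate the damage, lyse a spare dome directly, plus 15,000 cells just before sorting, and extract both alongside the sorted samples. If only the sorted RNA is poor, look at sorting and collection. If the presort sample is poor too, it's the dissociation or wait. If all three are bad, suspect the extraction reagents or culture health. Match up the old tube numbers tonight as well, because consistently worse AT1 samples would mean digesting those more gently and sorting them first. If they stay worse and are adult organoids given a LATS inhibitor with Wnt activators and growth factors withdrawn, that recipe can make them hard to dissociate intact. For a later batch, try the inhibitor in complete expansion medium, which gives a mixed, largely transitional culture with AGER-positive cells to sort.

Keep the old RNA. It may still serve for short-amplicon qPCR or a low-input, random-primed library kit, which is also your fallback if tomorrow's is only middling.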